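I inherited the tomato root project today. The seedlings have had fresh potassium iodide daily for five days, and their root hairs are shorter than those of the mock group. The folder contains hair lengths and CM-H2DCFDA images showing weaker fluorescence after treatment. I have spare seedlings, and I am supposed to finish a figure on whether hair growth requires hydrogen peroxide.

Most people would plot the peroxide drop beside hair length and stop. That assumes superoxide stayed put. Yet mature Arabidopsis petals given repeated iodide become brighter with dihydroethidium (DHE), apparently because peroxide normally restrains superoxide. My roots could have a similarly shifted balance.

I cannot borrow the direction, though. Reports from different labs are mixed, and iodide can lower superoxide staining in Arabidopsis roots that overproduce reactive oxygen species. I need to check at our dose and schedule.

I will split mock and treated roots between 40 µM DHE and 10 µM CM-H2DCFDA, starting with 30 minutes and washing the latter three times. A group given the superoxide scavenger n-propyl gallate should show reduced DHE. Anticipating brighter iodide roots, I will set DHE gain on those and peroxide gain on mock, then check every group before locking the settings. Using matched root zones, I will divide treated by mock intensity for each dye after subtracting background.

If DHE moves either way, both changes go in the figure, and I cannot blame short hairs solely on missing peroxide.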